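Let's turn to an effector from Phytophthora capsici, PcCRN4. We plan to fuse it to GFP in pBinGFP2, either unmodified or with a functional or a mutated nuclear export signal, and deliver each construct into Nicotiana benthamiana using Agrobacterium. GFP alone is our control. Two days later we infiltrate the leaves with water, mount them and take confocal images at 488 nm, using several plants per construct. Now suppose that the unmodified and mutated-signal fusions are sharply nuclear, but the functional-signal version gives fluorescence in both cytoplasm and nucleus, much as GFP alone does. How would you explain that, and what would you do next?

A pattern resembling GFP alone raises the possibility that cleavage has released free GFP, which diffuses through nuclear pores. To explain these images, however, free GFP would have to supply much of the signal from the functional-signal construct alone. The unmodified and mutated-signal fusions are sharply nuclear, and the latter differs by only a few residues. General cleavage is therefore unlikely. Cleavage specifically after export remains possible, but requires an extra assumption.

The simpler explanation follows from the design. Adding an export signal does not remove the effector's strong nuclear targeting. The protein is imported, exported and imported again, so comparable rates leave fluorescence in both compartments. The mutated signal's failure to shift it supports genuine export.

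The likeliest reading is thus an intact, shuttling fusion whose export signal works but only partly overcomes import. The next steps are to quantify nuclear-to-cytoplasmic ratios and treat with leptomycin B, which should restore nuclear concentration of a shuttling fusion while leaving free GFP unchanged. A routine anti-GFP blot can confirm full-length protein. If nuclear exclusion is needed for functional tests, a stronger or tandem export signal, or mutation of the import signal, should be used, because this construct still reaches the nucleus.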